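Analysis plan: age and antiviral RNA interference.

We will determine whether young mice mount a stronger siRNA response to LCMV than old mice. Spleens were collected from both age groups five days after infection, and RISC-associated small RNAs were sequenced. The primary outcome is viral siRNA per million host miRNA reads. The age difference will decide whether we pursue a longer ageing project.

Counting all 21–23-nt viral reads is the usual first choice, but an age difference could then reflect viral 5′-end fragments. These appear largely Dicer-independent, persist through RISC purification and spill upward from a 20-nt peak.

We will therefore align with soft clipping, count clipped bases toward length and separately tally terminal reads carrying a non-templated 5′ G. Other terminal reads will stay, because likely siRNAs cluster there. Since this unvalidated exclusion may remove real siRNAs, we will compare ages with and without it and treat any conclusion that changes as unresolved.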